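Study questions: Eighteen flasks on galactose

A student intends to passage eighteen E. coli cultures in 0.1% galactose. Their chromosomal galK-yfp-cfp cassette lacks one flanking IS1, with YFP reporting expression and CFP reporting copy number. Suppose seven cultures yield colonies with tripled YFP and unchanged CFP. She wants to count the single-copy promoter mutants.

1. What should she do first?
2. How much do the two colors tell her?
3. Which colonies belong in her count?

1. Measure galK dosage by qPCR in each candidate, an ancestral-looking sibling and the ancestor, using triplicates and a reference outside the amplified region. Copies equal E_galK^ΔCt_galK / E_ref^ΔCt_ref, where E is per-cycle amplification from a dilution series and ΔCt is ancestor minus sample.

2. They show higher expression but leave copy number open. Under these conditions, galK amplification occurs without raising CFP, even with that IS1 gone.

3. She should score raised dosage as amplification, retesting the whole class when it appears, and count only colonies with ancestral dosage and a promoter mutation shown by sequencing.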